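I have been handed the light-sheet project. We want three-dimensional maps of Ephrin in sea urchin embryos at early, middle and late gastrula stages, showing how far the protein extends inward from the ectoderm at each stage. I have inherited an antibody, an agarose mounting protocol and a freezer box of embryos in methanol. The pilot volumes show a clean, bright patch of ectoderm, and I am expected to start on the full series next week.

I need fresh embryos. Most Ephrin signal sits on cytonemes, basal threads up to 15 µm long, which methanol and routine formaldehyde both lose while leaving that reassuring patch. No reconstruction can restore them. I will drain each stage well and fix for 20 minutes in PEM fixative to stabilize the cytoskeleton, starting with 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Those amounts are only customary, so I will first check phalloidin-stained spares for threads by confocal, then confirm that the light sheet detects them.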